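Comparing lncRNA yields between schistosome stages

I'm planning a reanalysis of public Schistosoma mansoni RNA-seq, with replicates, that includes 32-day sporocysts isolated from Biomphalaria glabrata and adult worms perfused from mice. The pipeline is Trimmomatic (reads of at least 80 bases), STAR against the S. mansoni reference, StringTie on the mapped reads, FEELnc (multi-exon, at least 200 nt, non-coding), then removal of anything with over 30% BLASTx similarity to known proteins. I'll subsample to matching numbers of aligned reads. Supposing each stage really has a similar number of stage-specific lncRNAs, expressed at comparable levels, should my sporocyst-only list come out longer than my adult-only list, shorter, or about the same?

Sporocysts at 32 days are embedded in snail tissue, so their libraries may well contain substantial host RNA, and snail non-coding transcripts would pass a protein-similarity filter. However, you assemble only reads that map to the S. mansoni genome. Snail and fluke are so divergent that very few reads of 80 bases or more will cross-map, and those will mostly come from rRNA, conserved coding genes or simple repeats. To lengthen your list appreciably, they would have to form many spliced, non-coding models, which is unlikely.

Host RNA could instead shorten the list by using up sequencing depth, but matching the numbers of aligned reads removes that disadvantage, provided you subsample before assembly. Differences between public libraries, such as poly(A) selection or strandedness, could also affect recovery. These are worth checking in the metadata, but nothing you describe indicates a bias towards either stage.

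Under your assumption of similar numbers and expression levels, the two lists should come out about the same length. Snail carry-over should mainly show up as a lower mapping rate in the sporocyst libraries.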